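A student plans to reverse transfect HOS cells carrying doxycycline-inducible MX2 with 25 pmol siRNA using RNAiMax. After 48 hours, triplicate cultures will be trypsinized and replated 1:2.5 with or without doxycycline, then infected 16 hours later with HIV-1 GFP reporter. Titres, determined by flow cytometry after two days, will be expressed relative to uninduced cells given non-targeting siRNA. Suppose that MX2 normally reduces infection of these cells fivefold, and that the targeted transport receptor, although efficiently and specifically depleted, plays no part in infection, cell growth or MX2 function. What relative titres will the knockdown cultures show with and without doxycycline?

The main thing I'd consider is whether the lipid or siRNA changes susceptibility by itself, through membrane effects, toxicity or an interferon response. Your reference cells receive the same lipid and a non-targeting siRNA, though, so shared effects cancel on normalization. To change the answer, transfection would have to substantially alter MX2 restriction or induce enough endogenous MX2 to mask the doxycycline effect. That is unlikely with a standard short duplex, about 64 hours and a replating before infection. Your non-targeting cultures with doxycycline will also show whether the fivefold restriction is intact.

You might also wonder whether 16 hours allows enough induction after trypsinization. Overnight is ordinarily sufficient for reattachment and expression from a doxycycline-responsive promoter, and any small shortfall would affect both siRNA groups equally. Since the receptor has no role in growth, their cell densities at infection should match too.

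You should therefore expect relative titres of about 1.0 without doxycycline and about 0.2 with it, calculated from virus doses in the linear range of GFP positivity. The knockdown cultures should look like the non-targeting controls, with the fivefold MX2 restriction preserved.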